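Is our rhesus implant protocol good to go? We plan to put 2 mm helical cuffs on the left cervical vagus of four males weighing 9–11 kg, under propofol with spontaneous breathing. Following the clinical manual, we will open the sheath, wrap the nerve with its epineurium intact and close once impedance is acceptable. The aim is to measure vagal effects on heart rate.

Most people would ask about cuff fit, but 2 mm helices suit animals of that weight.

I would look harder at borrowing one species' anatomical boundaries for another. Structures that lie apart in the first may share a wrapping in the second, and an electrode around that wrapping can drive them all.

In rhesus macaques, the sympathetic trunk usually travels against the vagus and is sometimes fused with it. Your cuff could enclose both with perfectly normal impedance. Sympathetic drive could then turn slight slowing into acceleration, which you would credit to the vagus, although direct evidence of that reversal is thin.

Separate the trunk before cuffing. Free about 3 cm of vagus and trace the trunk throughout under magnification, suspecting fusion if you can't find it. Where they merge, delicately open the shared epineurium and part them, sparing the fascicles. Keep the trunk outside every coil.

Before closing, give 30-second biphasic trains at 30 Hz and 100 µs per phase, stepping up from 0.2 mA. Expect breathing to slow reproducibly by over 20%, typically at 0.8–1.2 mA, with little cardiac change. If the heart speeds up, look for enclosed sympathetic tissue, reseat and retest.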